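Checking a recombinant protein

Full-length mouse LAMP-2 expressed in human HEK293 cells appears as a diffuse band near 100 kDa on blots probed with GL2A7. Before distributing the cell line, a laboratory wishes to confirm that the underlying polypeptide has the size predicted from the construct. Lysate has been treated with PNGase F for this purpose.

Sizing this product calls for an antibody known to detect LAMP-2 after N-glycan removal. GL2A7 will probably show nothing in the treated lane, making a sound construct look unstable. Probe instead with a validated antibody to the encoded cytoplasmic tail, and include untransfected cells to reveal any human LAMP-2 signal. Predict 0.11 kDa per mature residue, plus some allowance for O-glycans. Because accounts of GL2A7's behavior conflict, verify it by testing both antibodies on digested and mock-treated portions of the same lysate.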